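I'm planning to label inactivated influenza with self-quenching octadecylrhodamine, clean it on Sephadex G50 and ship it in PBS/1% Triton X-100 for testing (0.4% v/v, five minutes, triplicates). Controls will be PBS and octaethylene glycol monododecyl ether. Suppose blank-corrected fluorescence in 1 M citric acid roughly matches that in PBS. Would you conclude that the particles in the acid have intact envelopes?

Let me follow the dye through this. Octadecylrhodamine is dim while it's crowded in the viral membrane and brightens when the membrane breaks up and the molecules spread apart. Matching signals in acid and PBS would normally suggest that the acid had left the envelope alone, provided there was an intact, quenched envelope to begin with.

But the virus is travelling in 1% Triton X-100. The critical micelle concentration is roughly 0.015%, so that's some sixty times higher, and the sort of concentration you'd choose to dissolve influenza envelopes deliberately. Within minutes, the lipid and dye would be in detergent micelles, long before the parcel arrived.

Could dilution into the assay rescue it? At 0.4% v/v, the Triton falls to 0.004%, below the level at which it forms micelles by itself. That might be reassuring if carryover were the only concern, but the damage has already happened in the stock. Lipid and dye might regroup into aggregates or vesicles, and even partly requench, but that wouldn't rebuild the virions.

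So both the PBS and acid wells would receive dissolved virus, and they could match whatever citric acid does to a real envelope. I'd expect the octaethylene glycol monododecyl ether control to give a much smaller rise over PBS than it should, with any rise coming from dispersal of those aggregates. Triplicates would just reproduce the problem.

I'd ship a new preparation cold and dark in detergent-free PBS, and confirm on arrival that detergent gives a severalfold increase. I'd also add detergent to the acid wells after reading them, to confirm that dequenching is visible in that medium.

So no, I wouldn't conclude that they're intact. The envelopes would have been destroyed before they met the acid.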